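Picture the pellet of vesicles spun from an infected culture's medium. Virus particles have come down with them, so unless you remove the viral RNA, you will list it as something that the vesicles were carrying.

Now picture calcium at a simulated membrane. Ions bound to lipids and ions still surrounded by water occupy the same depth, and only counting contacts tells them apart. In each case, being close gets mistaken for belonging.

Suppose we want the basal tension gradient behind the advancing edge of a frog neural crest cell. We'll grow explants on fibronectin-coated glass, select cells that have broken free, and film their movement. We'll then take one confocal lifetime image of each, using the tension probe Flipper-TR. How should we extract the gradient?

What is our stray virus, our unbound ion? It's the top of the cell, curving down into the focal plane. In cells where this is known, free membrane reads about 0.25 ns higher than membrane stuck to glass. That is probably why their outer 1–2 µm reads high even during retraction. We should suspect that edge values will exaggerate the frog gradient as well.

We can't purify an image, but we can use distance. Profile the retracting rear first. If it shows a rim, find where that levels off, perhaps 2–3 µm in, and discard the same width at the front. Then look for protrusion's signature, a steady decline out to about 10 µm, and report its slope. Over that window, the rear should give nearly zero.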